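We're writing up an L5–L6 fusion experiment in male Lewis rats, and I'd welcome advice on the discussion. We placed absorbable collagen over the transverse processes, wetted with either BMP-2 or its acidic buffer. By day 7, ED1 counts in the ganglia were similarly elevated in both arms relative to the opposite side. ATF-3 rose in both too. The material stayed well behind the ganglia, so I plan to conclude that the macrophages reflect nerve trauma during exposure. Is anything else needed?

That conclusion needs rats given the same exposure with nothing implanted. Collagen wetted with buffer can increase macrophages in ganglia even when it appears to lie clear of them. Your ATF-3 result does not exclude this, because exposure alone can trigger as much ATF-3 while leaving fewer macrophages.

Run that group alongside both sponge arms. Stain for ATF-3 on day 1, collect RNA around day 3, and count ED1-positive cells per area in ganglion and spinal nerve on day 7. Subtract baseline from exposure-only for surgery's share, exposure-only from buffer sponge for the implant's, and buffer sponge from BMP-2 sponge for the drug's. Extra macrophages without extra ATF-3 would point to the implant. Check inflammatory genes before calling them damaging, as they may serve resorption or repair.

The supporting evidence is modest, and separating collagen from its acidic buffer would take a saline-soaked group.

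If more animals are impossible, write: "Macrophages increased in both implanted groups, with no detectable added effect of BMP-2. The buffer-soaked sponge likely contributed, but our design cannot distinguish it from surgery."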